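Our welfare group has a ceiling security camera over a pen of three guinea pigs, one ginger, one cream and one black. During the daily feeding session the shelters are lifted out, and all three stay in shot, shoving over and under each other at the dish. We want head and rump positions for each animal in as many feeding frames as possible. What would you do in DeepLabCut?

Distinct coats show who is who in each frame, so identity can be part of a landmark's name. Make a single-animal project (`multianimal=False`) with six body parts: `ginger_head`, `ginger_rump`, and the same for cream and black. Label everyone, especially while they jostle. All six points will always be predicted, whereas multi-animal mode loses points when sorting crowded bodies, even with extra labels. Support comes mainly from mice, so compare both modes on held-out feeding frames, dividing correct points by all hand-labeled points.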